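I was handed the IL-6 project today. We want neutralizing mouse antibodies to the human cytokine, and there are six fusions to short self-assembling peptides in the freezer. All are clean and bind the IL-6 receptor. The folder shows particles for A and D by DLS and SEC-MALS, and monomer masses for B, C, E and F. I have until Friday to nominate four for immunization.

My first impulse is to cross out four names, but what would that rest on? I only know that they form no detectable particles in dilute buffer. Such a fusion can still raise much better antibodies than the bare antigen, possibly through weak association in tissue. All six stay eligible, and at least two places will go to apparent monomers as serious contenders.

To help choose, I will put the receptor on an SPR chip, inject each fusion and plain IL-6 at 200 nM for two minutes, and record fifteen minutes of dissociation. I will plot the log of the fraction of signal remaining against time. A shallower slope would hint at avidity, though I need about six runs to distinguish a small shift from noise. An unchanged slope will disqualify nothing, since this is an unproven predictor. Peptide variety and previous evidence of assembly will settle the rest.

The real test is neutralization against an unfused group with the same boundaries, dose and adjuvant. I will also measure antigen and scaffold titers, then see whether size or slope predicted anything.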